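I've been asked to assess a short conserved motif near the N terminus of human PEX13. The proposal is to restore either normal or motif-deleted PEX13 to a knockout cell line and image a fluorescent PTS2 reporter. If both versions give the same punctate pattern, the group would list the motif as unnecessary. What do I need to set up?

Import can look normal despite faulty machinery when carrier is abundant. That happens in oleate-induced budding yeast lacking the Pex13 KPWE motif: PTS2 import appears intact at native Pex7, but is strongly impaired with about tenfold less, a level wild type tolerates. Whether human cells behave this way is unsettled, so I can neither assume masking nor dismiss it.

My starting point will be the same tenfold reduction of PEX7, using a titratable knockdown in both rescued lines. I'll blot the cultures I image to make sure the remaining PEX7 is matched, and score the PTS2 reporter with a PTS1 control at both carrier levels. The line with normal PEX13 is my check on the dose. If its import fails too, I'll ease the knockdown until it works.

I'll also compare membrane-associated with total PEX7 in undepleted cells, since the yeast mutant accumulates carrier in that fraction.

The motif stays off the unnecessary list until this is done. If depletion selectively breaks PTS2 import in the mutant, I'll record it as required under limiting PEX7.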